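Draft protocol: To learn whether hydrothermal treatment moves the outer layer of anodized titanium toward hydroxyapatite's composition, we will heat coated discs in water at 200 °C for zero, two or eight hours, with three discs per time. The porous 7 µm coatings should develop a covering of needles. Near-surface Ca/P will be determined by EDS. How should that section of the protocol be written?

Comments: The treatment reshapes the object while changing its chemistry. Whenever a measurement is sensitive to both, a time course can confuse one change with the other.

Growing needles could raise apparent Ca/P, perhaps by absorbing phosphorus X-rays, so that conversion seems complete too soon. That is unverified for heated coatings, but rough anodized ones can read up to about 0.5 higher face-on than in section. Sections seem more consistent with diffraction, so measure both ways.

1. Obtain thin-film diffraction patterns and face-on spectra at every time point.
2. Mount perpendicular cuts in conductive resin, polish, and verify that the needles remain.
3. Run a 12 kV line scan through each disc's coating, at three points per micrometer.
4. Calculate Ca/P over the outermost 2 µm, leaving out resin, voids and inner oxide.
5. Report both trends, and judge conversion from the sections together with diffraction.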